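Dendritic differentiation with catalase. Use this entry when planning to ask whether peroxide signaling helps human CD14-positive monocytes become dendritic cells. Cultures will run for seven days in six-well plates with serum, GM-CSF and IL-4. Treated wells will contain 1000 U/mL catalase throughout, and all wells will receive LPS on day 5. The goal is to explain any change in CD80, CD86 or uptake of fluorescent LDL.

1. Split every donor's cells between catalase and no catalase. Pairing keeps differences between people from being mistaken for treatment effects.

2. From the first run, subdivide both arms into vehicle, 20 nM MitoQ and 10 µM diphenyleneiodonium (DPI). Intracellular oxidants contribute to the low CD86 and high LDL uptake of catalase-treated cells. Both compounds increase CD86, and MitoQ decreases LDL uptake.

3. On day 7, assay the supernatant with Amplex and stain cells from the same well with CellROX for flow cytometry. This step matters most, because the readings go in opposite directions. Expect around a third less H₂O₂ outside and around 60% more oxidant signal inside. Relying on the supernatant would lead you to blame an internal oxidant shortage.

4. Record CellROX as an "oxidant signal." The dye is not specific for H₂O₂ and does not tell you which oxidant has changed.

5. Read viability, surface markers and LDL uptake in every group that day. Dying cells can give altered staining and uptake, which must not be scored as a rescue.

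6. Run parallel wells with 250 U/mL glutathione peroxidase in place of catalase. This checks whether a second peroxide scavenger acts similarly. Expect a milder reduction in CD80 and CD86.

7. Include inactivated catalase and test the stock for endotoxin. These checks show whether the effect needs enzyme activity and whether the preparation carries a stimulus of its own.

8. Compare each compound with vehicle in both arms, so that you can distinguish a general drug effect from opposition to catalase. Do not assign an oxidant source from DPI, which blocks mitochondrial flavoproteins as well as NADPH oxidase.

9. Decide separately for each trait. Where a compound both reduces CellROX and counteracts catalase in viable cells, report intracellular oxidants as a contributor to that trait.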